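**Testing whether a Cre-defined population lacks a projection**

A reporter cross can label one pathway abundantly while showing nothing in another that viral tracing reveals. In adult Drd1a-Cre (FK164) mice, which mainly mark cortical layer 6b, Ai14 tdTomato shows dense subcortical axons and an empty corpus callosum. Cre-dependent viral GFP in the same line labels callosal fibers and branches in the opposite cortex. It also strongly labels the borders of some first-order thalamic nuclei that show hardly any reporter fibers. One bright tract is therefore not a sensitivity control for an empty one.

Ai14 labeling may be too weak, but this has not been shown. Imaging differences could also be responsible, or the virus could label cells outside the intended population and create a false projection.

Before calling a projection absent, trace it virally. The amounts and sampling below are workable starting points for adult mice, though you must choose a titer.

1. Slowly inject 200 nL of AAV2-CAG-Flex-ArchT-GFP into one hemisphere, and wait five minutes before withdrawing the pipette. Inject a Cre-negative littermate identically.
2. Sample several source areas and include large, strongly expressing injections. Motor injections give clear callosal trajectories, whereas somatosensory injections reveal them in only some brains. Record the spread, since large injections may reach neighboring areas or Cre-positive layer 6a cells.
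3. After three to four weeks, perfuse with 4% formaldehyde and postfix for 24 hours.
4. Image serially, for example by two-photon tomography at 910 nm, with 1 μm pixels and planes every 50 μm.
5. Search the target as well as the tract, starting with the area mirroring the injection. Visual cortex injections can label contralateral branches without an identifiable midline crossing.

Check specificity before accepting any axons. If the virally labeled cell bodies are reporter-positive and the Cre-negative brain is blank, accept the projection. Otherwise, lower the dose and repeat. If no axons appear, report "not detected" with the areas and injection sizes. If you cannot run this check, treat projections seen only with virus as provisional.

The discrepancy is known for this line with one reporter and one virus. Whether it extends to other Cre lines, membrane-targeted reporters or antibody-boosted tdTomato under matched imaging is not established. Reporter and virus agree on dense higher order thalamic innervation and on the lack of branches in the thalamic reticular nucleus.

Use the reporter to describe the pathways it does label, and add viral tracing when your conclusion depends on an absence. With reporter data alone, write "no labeled axons were detected with this reporter" rather than "little or no projection."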